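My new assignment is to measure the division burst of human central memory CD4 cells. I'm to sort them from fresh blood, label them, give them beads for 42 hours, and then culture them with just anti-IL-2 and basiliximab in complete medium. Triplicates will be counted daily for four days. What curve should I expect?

The design withholds a growth signal while requiring the cells to stay around for days. If that signal also keeps them alive, the sample will erode before the answer arrives.

Naïve T cells die under this blockade, leaving unreliable late means. Memory cells may cope differently, but I suspect I'd see a rise followed by a ragged tail that I could misread as a plateau.

In naïve cells, the remedy is to include about 30 U/mL IL-2 with the blockers. It's more than they neutralize, yet it preserves cells without lengthening the burst. The mechanism is unsettled, and memory cells might divide in response. I'll therefore pilot 5 µg/mL MQ1-17H12 plus 1 µg/mL basiliximab, with and without 31.6 U/mL IL-2. I'll adopt the supplement if late survival improves while Myc decline and mean division number match wherever counts allow comparison. Any extra division means titrating downward.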